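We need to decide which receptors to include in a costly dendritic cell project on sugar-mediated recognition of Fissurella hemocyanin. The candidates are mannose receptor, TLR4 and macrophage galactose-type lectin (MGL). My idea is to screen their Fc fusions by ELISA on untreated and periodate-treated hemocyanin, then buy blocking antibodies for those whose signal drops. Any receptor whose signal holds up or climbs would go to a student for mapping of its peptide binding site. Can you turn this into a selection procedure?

Your rule would send MGL to peptide mapping for the wrong reason. On plate-bound Fissurella hemocyanin, periodate lifts MGL binding from low to substantial, while it cuts mannose receptor and TLR4 binding. Oxidized hemocyanin is a chemically altered ligand with sugar still on it, so binding to it is no evidence of a peptide site. Select this way instead.

1. Add a PNGase F arm for every receptor. It will not be sugar-free, but it separates periodate-specific changes from those shared by both treatments.

2. If the protein aggregates on denaturation, dialyze 1 mg against 130 mM glycine, 2.5 mM EDTA, pH 8.6. Heat for 15 minutes at 60 or 100 °C, cool, and digest with 2 μl enzyme at 37 °C for 24 hours. This preserves solubility at the price of more residual glycan. It also dissociates the protein, so carry along an undigested, dissociated portion, which should bind like native.

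3. Dialyze the treated samples into Tris, pH 7.2, containing 5 mM each of calcium and magnesium chloride. Coat every form at the same concentration overnight at 4 °C.

4. Block, then apply each fusion at 1 μg/ml in TBS with 10 mM calcium chloride for two hours at room temperature. Wash and detect with enzyme-linked anti-IgG.

5. Repeat MGL on native and oxidized protein with galactose, mannose or EDTA. Inhibition by everything except mannose supports sugar recognition, though it does not prove that oxidation uncovered galactose. If the gain survives, the first thing to try is reducing leftover aldehydes and retesting.

6. Shortlist the receptors that bind native protein and lose signal after both treatments, since native protein is what your cells will receive.

Expect mannose receptor and TLR4 to qualify, and MGL to be low on everything but the oxidized form. On that result, order antibodies against the first two and drop the MGL peptide-mapping project.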